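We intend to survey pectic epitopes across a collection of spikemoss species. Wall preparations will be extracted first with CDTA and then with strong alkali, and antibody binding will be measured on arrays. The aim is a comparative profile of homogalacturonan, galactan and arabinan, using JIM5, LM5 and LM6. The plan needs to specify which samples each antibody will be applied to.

The important detail is that these are spikemosses. In Selaginella moellendorffii, and on thinner evidence a second species, all three signals can come mainly from NaOH, where JIM5 still binds despite the loss of methyl esters. Probing only CDTA therefore risks missing most of the signal in our other species too.

We will compare unsaturated signals per equal starting mass and try LM19 beside JIM5 on alkali extracts to check for missed homogalacturonan. Every antibody will go on both extracts until one proves consistently negligible for that antibody, species, tissue and protocol.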